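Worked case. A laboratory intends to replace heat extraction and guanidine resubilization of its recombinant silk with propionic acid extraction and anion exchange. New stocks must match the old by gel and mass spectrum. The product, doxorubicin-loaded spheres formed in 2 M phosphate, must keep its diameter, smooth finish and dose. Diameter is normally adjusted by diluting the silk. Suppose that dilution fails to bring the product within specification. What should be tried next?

Notice that a process is being changed upstream of an assembly step, while equivalence is judged by molecular identity. Molecules of equal mass can differ in conformation or in the impurities that accompany them, and so build different structures. Using fewer of them need not correct either difference.

The new route omits a strong denaturant and leaves more beta-sheet in the stock, which may obstruct close packing. Its spheres tend to be porous and roughly a third larger. Further dilution may shrink them, but should not be expected to match their charge. Nor is the solution's zeta potential a guide: acid-purified silk can be less negative there, yet yield spheres about twice as negative. Early evidence puts their doxorubicin loading near 1.7 times the old level, so even correctly sized spheres could deliver too much.

The next step is to recondition the stock. Precipitate it with 20% ammonium sulfate, dissolve the pellet in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. Treat some old stock alongside it, and expect spheres of similar size and finish. Agreement in charge and dose has not been established. Before approving the change, measure sphere zeta potential in 10 mM NaCl and compare overnight uptake with the original product, using 1 mg of spheres in 1 ml of 25 µg/ml doxorubicin.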